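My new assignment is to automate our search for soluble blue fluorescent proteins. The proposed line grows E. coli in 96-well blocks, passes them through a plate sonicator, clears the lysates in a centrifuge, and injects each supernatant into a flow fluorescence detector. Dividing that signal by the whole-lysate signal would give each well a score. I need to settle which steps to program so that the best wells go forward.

My detector will count glowing aggregates too. These proteins can be bright though mostly insoluble, and experience from bench preps is that sonication can pass them off as soluble. Since labs disagree, and my plate format could behave differently, I'll split several cultures and a soluble control, lyse with and without sonication, and compare scores after matching spins. Size exclusion can show whether any gain is aggregate or normal-sized protein. I'll program B-PER detergent extraction without ultrasound as the default, label its scores provisional, and send the best wells for confirmation by size-exclusion chromatography.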